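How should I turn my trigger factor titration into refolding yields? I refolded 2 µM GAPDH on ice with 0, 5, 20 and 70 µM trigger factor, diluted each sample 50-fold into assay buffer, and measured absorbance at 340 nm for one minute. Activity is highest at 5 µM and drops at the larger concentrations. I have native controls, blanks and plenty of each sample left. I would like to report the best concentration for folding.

Rerun the assays for much longer, and fit the steepest sustained straight section of each curve. Begin with the 70 µM sample, taking a point every 10–15 seconds. Try 30–60 minutes, but let the end of the acceleration decide when to stop.

Your top sample still contains 1.4 µM trigger factor after dilution. That can keep rebinding GAPDH subunits that are essentially folded, holding up tetramer formation for ten minutes or more. The wait increases with chaperone, so your first minute undercounts most severely just where you see the drop.

Keep enzyme amounts and dilutions equal, and locate each curve's best section with a moving window. Then use yield (%) = 100 × (steepest sample slope − blank slope)/(steepest native slope − blank slope). This includes subunits that were ready to assemble when sampled. If substrate runs low before the rate levels off, you have only a minimum yield.

Choose your optimum from those values. Some decline may persist at 70 µM, since slow assembly has not been shown to account for the whole effect.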